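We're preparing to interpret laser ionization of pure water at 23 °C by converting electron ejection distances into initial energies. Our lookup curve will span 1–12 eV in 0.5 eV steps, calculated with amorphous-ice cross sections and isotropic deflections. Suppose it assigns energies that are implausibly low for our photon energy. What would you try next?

I would start with where the curve's inputs came from. You are calibrating one material with constants deduced from another form of it. Whatever fails to carry over gets absorbed into the quantity you solve for, where it can pass for new physics.

In your curve, the doubtful constants are the ice elastic cross sections. Isotropic deflection is the right way to use them, yet they can still scatter too feebly for liquid water at these energies. Simulated electrons then go too far, so a measured distance is matched to too low an energy, and you might propose an energy-loss process that doesn't exist. It remains open whether ice really differs or its backscattering analysis is responsible. Other groups' results are mixed, so treat this as a diagnosis to verify.

Resist fitting a multiplier, which can match one part of your curve and miss the rest. Rebuild it with elastic mean free paths derived from liquid microjets and the angular distributions that belong to them. If you can't obtain the angles, isotropic scattering with the liquid momentum-transfer cross section is second best. Before assigning energies again, test the low end against photoinjection distances below 2.5 eV, and the high end against the roughly 7–8 nm root-mean-square separation from radiolysis.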